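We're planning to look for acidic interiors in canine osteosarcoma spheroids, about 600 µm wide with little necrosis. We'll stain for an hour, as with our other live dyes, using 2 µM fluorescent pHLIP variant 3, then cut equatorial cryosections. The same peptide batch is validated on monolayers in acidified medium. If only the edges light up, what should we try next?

Best answer: A bad batch would be most people's first guess, but your monolayer validation covers that.

Look instead at the timing. When a probe enters slowly but is held at its target, an early image mostly shows where it has reached, and a late one can show where it has gathered. An hour may reveal only peptide stuck to your spheroids' surfaces, leading you to abandon a usable probe or declare the centres neutral.

In large colorectal spheroids, 24 hours at 2 µM gives a moderate nonspecific rim, a trough around 50-100 µm and a much brighter core, probably because inserted peptide stays put. Your cells may differ, so test it. Keep the concentration, extend to 24 hours, and run non-inserting K-pHLIP alongside. If the interior is acidic and accessible, only the active peptide should rise towards the centre. Should it stay dim, vary incubation time and spheroid size separately to distinguish poor delivery from weak acidification.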